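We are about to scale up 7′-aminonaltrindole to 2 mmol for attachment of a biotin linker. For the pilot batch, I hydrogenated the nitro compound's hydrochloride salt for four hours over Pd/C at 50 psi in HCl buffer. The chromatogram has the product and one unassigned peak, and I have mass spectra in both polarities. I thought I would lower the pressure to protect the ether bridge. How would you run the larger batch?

Identify the extra peak first, because lowering the pressure leaves a possible cause untouched. In HCl, this reduction can give a monochlorinated amine, probably substituted on the phenol ring, despite the reducing conditions. How much forms is not established, so measure it in your pilot.

Use the positive-ion data, where the target is 430.21 and ether opening gives 432.23. Chlorination gives 464.17 and 466.17 together at roughly three to one, normally resolved from the target. In negative mode, the target's chloride adduct mimics that pair. Remove any chlorinated amine, since it can also be biotinylated.

For the scale-up, replace HCl with acetic acid and convert your salt to the free base so that it does not bring chloride back.

Alternatively, dissolve the 2 mmol of free base in about 40 mL of ethanol, add wet Raney nickel in portions, and add about 16 mmol of hydrazine dropwise. Stir vigorously under nitrogen at room temperature for about an hour, venting the gas in a hood. Filter through Celite and wash with ethanol, methanol and hot methanol, keeping the pyrophoric cake wet.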